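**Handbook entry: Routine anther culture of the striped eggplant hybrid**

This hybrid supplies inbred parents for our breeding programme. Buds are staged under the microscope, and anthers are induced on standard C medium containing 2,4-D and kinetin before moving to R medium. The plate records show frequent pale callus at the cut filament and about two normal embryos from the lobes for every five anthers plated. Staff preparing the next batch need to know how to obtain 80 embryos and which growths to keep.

Normal embryos are already emerging from the lobes at a useful rate, so the established protocol suits this hybrid. A change of induction medium is worth testing when well-staged anthers yield callus alone. Such genotypes may form embryos directly on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. This hybrid needs no such trial.

1. Prepare C medium as usual, because it has a good record with this donor.
2. Confirm that the buds are rich in vacuolate microspores, since anthers that are too young or too old respond poorly.
3. Plate 200 anthers. The requirement is the target divided by normal embryos per anther, or 80/0.4.
4. Follow the usual incubation and transfer to R medium, so that the recorded yield remains a fair guide.
5. Discard filament callus, because it comes from the donor's somatic tissue. Keep normal embryos from the lobes.
6. Test regenerants by flow cytometry and with markers heterozygous in the donor, because ploidy alone cannot distinguish a spontaneously doubled haploid from a somatic diploid.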